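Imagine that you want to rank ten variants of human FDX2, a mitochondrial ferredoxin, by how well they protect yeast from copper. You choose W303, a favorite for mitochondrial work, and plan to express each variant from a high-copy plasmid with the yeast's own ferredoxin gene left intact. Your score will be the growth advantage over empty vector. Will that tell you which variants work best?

You risk ranking noise. Even yeast's own ferredoxin gives no detectable copper protection when overexpressed in W303. It matters there, as you can see by weakening it, which makes the cells sensitive. But for rescue you want BY4741, where both the yeast protein and human Fdx2 protect. That strain has defective Hap1, and putting good HAP1 back suppresses rescue by the yeast protein. My own hunch is that the defect leaves mitochondria with less in reserve.

So begin with normal FDX2 against empty vector in both strains. Use pCM190, no doxycycline, and yeast nitrogen base with 2% glucose. Slow growth moderately, which takes about 0.6–1.1 mM copper nitrate in BY4741. And please don't cripple the host further. Deleting SOD2 reverses ferredoxin's benefit, and removing the methionine sulfoxide reductases erases it.

Once the reference protects clearly, divide each variant's growth advantage by the reference's advantage, checking protein levels alongside. Plan to do your ranking in BY4741, with normal FDX2 on every plate.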